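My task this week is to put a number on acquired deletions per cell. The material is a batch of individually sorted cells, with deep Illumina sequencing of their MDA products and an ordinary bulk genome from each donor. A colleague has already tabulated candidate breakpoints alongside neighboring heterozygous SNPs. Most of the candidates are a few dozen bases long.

The decision that matters most is what to do with a lone reference-looking read on a candidate's haplotype. Calling it proof of a chimera is tempting, but aligners mismap and mis-clip true deletion reads often enough that I would retain only about 70% of real events.

So after relabeling against the junction consensus, I'll permit one such read per linked SNP, insist on at least two deletion reads, and accept none from the other homolog. The orientation, internal heterozygosity and bulk filters come next.

Counting survivors would include the extra artifacts and miss the unphaseable genome. Instead I'll compute, cell by cell, T(c): candidates at support c per position with c phaseable reads. It should fall to a plateau, so I'll fit T(c) = k1 + k2·exp(−k3(c−2)) with no negative parameters. Scaling k1 genome-wide gives my number. Individual calls must reach the first threshold where the decaying term, summed upward, is below a tenth of summed T. A failed fit or absent decline disqualifies the cell.

Known inherited deletions will tell me whether permitting one read suits this batch.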